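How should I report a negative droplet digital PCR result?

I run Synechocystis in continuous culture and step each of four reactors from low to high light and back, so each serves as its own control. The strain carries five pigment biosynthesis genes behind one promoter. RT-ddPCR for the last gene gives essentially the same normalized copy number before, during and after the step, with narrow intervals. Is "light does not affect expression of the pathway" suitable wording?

Name the gene in that sentence, and say that the other four may differ. Droplets count your chosen target precisely, but genes behind one promoter can still rise or fall separately, for example through unequal RNA decay. How often they do is uncertain, so assay all five from your leftover cDNA. For each gene and time, calculate log2 of normalized copies divided by that reactor's baseline, and plot it beside pigment per cell. Your broader wording holds only if every gene's interval across reactors excludes a meaningful change.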